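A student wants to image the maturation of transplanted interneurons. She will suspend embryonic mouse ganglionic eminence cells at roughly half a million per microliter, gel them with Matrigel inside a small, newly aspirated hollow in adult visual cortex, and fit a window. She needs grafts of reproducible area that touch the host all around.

**Which mixture should she try first?** She should use one volume of Matrigel with four of medium. Although probably below the customary 3-4 mg/mL, this can set and retain crowded cells in a cavity.

**Would more Matrigel be safer?** It probably would not. At 1:2 or 1:3, grafts tend to vary in size and leave spaces at the border.

**How should she confirm her choice?** Laboratories report mixed outcomes, and her cells may behave differently. She should pilot 1:3 through 1:5, scoring fill and vessels separately, since 1:5 may yield smaller, better-vascularized grafts.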